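Normal growth might seem to prove that bacteria have left their starter culture behind. However, sensitive Haemophilus influenzae strains started with little heme can multiply normally at first in depleted medium while yielding RNA too erratic to quantify. They probably arrive with reserves that soon run short.

Unpurified heart muscle cells made from human stem cells also fail to start afresh. If replated after about three weeks of differentiation, they tend to form poorly conducting sheets despite ample recovery. The reason is unknown. The common pattern is that a transfer leaves earlier influences in place.

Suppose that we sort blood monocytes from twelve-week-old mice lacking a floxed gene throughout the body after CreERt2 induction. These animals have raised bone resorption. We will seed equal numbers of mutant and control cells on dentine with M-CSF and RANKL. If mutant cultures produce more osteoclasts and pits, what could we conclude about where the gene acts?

The groups come from different environments, and a shared destination need not cancel what those environments did.

| Cells | Before transfer | Tempting explanation |
|---|---|---|
| Bacteria | Scant heme | Faulty RNA extraction |
| Heart cells | Prolonged culture | Disease or drug effect |
| Monocytes | Life in a mutant mouse | Gene action within the lineage |

The parallels cannot give the direction of error. That comes from marrow macrophages, which can yield extra osteoclasts after global deletion although deletion in culture changes nothing detectably. Blood cells might be similarly conditioned, and sorting would not exclude this.

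The result would show greater osteoclast-forming capacity. It should not be offered as support for cell autonomy, because the former environment might explain everything.

Since matching harvest dates cannot equalise that environment, move the deletion after isolation. Split cells from uninduced mice between vehicle and 4-hydroxytamoxifen, trying 300 nM for 72 hours before RANKL. Verify deletion and viability, and subtract any drug effect in Cre-negative cells. Claim an intrinsic role only if the increase reappears.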